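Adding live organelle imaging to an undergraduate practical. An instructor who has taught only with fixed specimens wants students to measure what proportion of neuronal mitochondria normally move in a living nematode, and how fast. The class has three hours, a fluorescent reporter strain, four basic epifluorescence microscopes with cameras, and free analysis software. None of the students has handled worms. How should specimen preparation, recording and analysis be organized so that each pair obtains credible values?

Have staff mount the worms, let each pair record and analyze two or three animals, and pool the class results. Worm handling takes too long to learn that day, and single movies contain few moving mitochondria. This plan suits about eight pairs.

- Rehearse a week ahead, ideally with help from a worm lab, and save good movies as a fallback. Choose one easily recognized process, such as a touch neuron if labeled. For young adults, let mothers lay eggs for two hours, three days before class, at 20 °C.
- Spend the first 30 minutes on a demonstration and a practice movie, so everyone knows what to look for.
- Mount about ten worms per slide on a thin 10% agarose pad in about 0.5 μl of 0.1 μm polystyrene beads. Drug-free mounting matters for normal values because the usual paralytic, levamisole, can roughly double the moving fraction and lower anterograde speed, at least in touch neurons. Seal with VALAP and replace slides 30 minutes after mounting, since transport declines.
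- Run two 40-minute microscope shifts while waiting pairs practice analysis. Use a 60x or 100x oil objective and record one frame per second for three minutes, with 100 to 300 ms exposures. Dim the lamp and find worms in brightfield, because bleaching is the main beginner's error.
- Allow 45 minutes for analysis in Fiji, supplying each microscope's pixel size. Students trace the process and make a kymograph, where stationary mitochondria appear vertical. They score anything traveling over 2 μm as moving and calculate speed as distance over time between pauses. If all traces lean or wobble together, the specimen moved and the movie needs replacing.
- Use the last 25 minutes to pool results, with one value per worm.

Expect most mitochondria to stay still, with the rest moving at a few tenths of a micrometer per second. Have students keep sound movies with no movement, since dropping them inflates the percentage. They should also state the mounting method, as even physical restraint may affect transport.

If worms twitch in rehearsal, use less liquid. Failing that, switch the whole class to 5% pads with 3 to 5 μl of 3 mM levamisole in M9, allow ten minutes for paralysis, and report the values as measured under levamisole. If the signal is weak, use 2 × 2 binning.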